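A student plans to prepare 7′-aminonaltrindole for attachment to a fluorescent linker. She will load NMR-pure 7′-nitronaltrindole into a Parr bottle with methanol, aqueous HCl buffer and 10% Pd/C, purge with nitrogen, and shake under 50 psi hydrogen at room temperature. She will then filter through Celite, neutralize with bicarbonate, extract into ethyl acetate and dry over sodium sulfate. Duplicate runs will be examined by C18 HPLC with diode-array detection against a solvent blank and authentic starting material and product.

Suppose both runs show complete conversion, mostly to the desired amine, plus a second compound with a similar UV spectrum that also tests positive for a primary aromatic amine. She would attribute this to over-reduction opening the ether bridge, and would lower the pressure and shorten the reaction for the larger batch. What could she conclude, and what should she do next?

The observations suggest that the second compound retains an aminoindole chromophore, but they say little about what else has changed. Pure starting material and a clean blank argue against a carried-in contaminant. An azo or azoxy dimer should have a different spectrum and lack the primary amine. Duplicate runs show that the side reaction is reproducible, while the standards cannot identify a peak that matches neither.

Opening the ether bridge is conceivable, because its carbon sits next to the indole and acid could assist cleavage. Hydrogenolysis of the cyclopropyl ring would also preserve the spectrum, although it should be slow at room temperature. Both add two mass units. Reduction to an indoline fits less well, since that should change the spectrum noticeably.

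There is also a route that needs no over-reduction. Nitro reduction passes through an arylhydroxylamine, which in acid can lose water and be attacked on the ring by a nucleophile. An electron-rich indole should favor this, and the HCl supplies chloride. The resulting chlorinated aminonaltrindole would have a similar spectrum and give a positive amine test. Methanol or water could be captured in the same way. Palladium can remove aryl chlorine, but not dependably in acid. If this is the route, lowering the hydrogen pressure could let the hydroxylamine linger and increase the impurity, especially in a larger bottle with poorer gas transfer.

She can conclude only that the reduction works and gives a second, probably related aromatic amine. Before changing pressure or scaling up, she should run LC-MS on the existing mixture. Against the protonated product at m/z 430, a roughly three-to-one pair at 464 and 466 would indicate chlorination, while 460 or 446 would suggest solvent capture. A peak at 432 would support over-reduction without locating it. If she finds substitution, she should omit the HCl in a small trial at the original pressure. I think chlorination is the likelier explanation, with moderate confidence, and I am sure the present data cannot establish bridge opening.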